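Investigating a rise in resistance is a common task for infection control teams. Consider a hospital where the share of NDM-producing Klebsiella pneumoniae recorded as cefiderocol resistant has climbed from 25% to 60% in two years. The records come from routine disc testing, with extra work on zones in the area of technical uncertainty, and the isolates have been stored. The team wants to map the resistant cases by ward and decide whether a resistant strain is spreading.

A transmission map is only as sound as its case definition. Among metallo-β-lactamase-producing Enterobacterales, even zones below the uncertain range can misclassify cefiderocol-susceptible isolates, sometimes more often than not. Many have minimum inhibitory concentrations (MICs) near the breakpoint, and uptake varies with iron availability. A different agar, a new disc brand or a borderline clone could therefore imitate rising resistance. The cases must be confirmed before they are mapped.

1. Retrieve every isolate with a resistant or uncertain zone from both years. Retesting only the recent ones would distort the trend.
2. Perform microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, or use a validated commercial system after consulting EUCAST's product warnings.
3. Incubate an inoculum of 5 × 10⁵ CFU/mL in air for 18 ± 2 hours at 35 ± 1°C.
4. Record the first well in which growth is reduced to faint haze or a button below 1 mm, or use the kit's endpoint. Define a case by an MIC above 2 mg/L, subject to the current table.
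5. Recalculate each year's susceptibility as clearly disc-susceptible plus MIC-susceptible isolates, divided by all tested, and name the method.
6. Map only confirmed cases, using typing to assess whether they are related.

The extent of the disc error is uncertain, since the evidence rests on few materials and probably few clones. No borrowed correction factor can replace retesting. To measure the error locally, test a representative set both ways and tabulate results above, within and below the uncertain range, stating how uncertain zones were counted. Categories should match in at least 90% of isolates. False resistance should affect no more than 3% of MIC-susceptible isolates, and false susceptibility is calculated among MIC-resistant ones. Refer some conflicting results to a reference laboratory, as commercial MICs can also be wrong.

A rise that survives confirmation warrants investigation as real resistance.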